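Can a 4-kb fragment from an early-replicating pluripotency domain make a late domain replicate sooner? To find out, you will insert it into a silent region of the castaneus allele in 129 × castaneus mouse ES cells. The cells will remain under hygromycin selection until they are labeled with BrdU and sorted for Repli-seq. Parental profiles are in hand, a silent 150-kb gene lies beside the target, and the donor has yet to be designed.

Drive the resistance gene with human PGK, and verify from the sequence that it really is the human promoter.

**1. Why not use the familiar mouse PGK, and does the neighboring gene matter?**

Mouse PGK can bring a late domain forward in S phase even with a transcript of only about 2 kb, and CAG can move it further. That could imitate your fragment's activity or conceal it. Human PGK supports hygromycin selection and usually causes no detectable shift.

The neighbor matters because this holds only for short transcripts. Driving a gene on the order of 100 kb, human PGK can advance timing too. Give the marker a polyA signal and face it away from the 150-kb gene.

**2. Which lines and calculations reveal the fragment's effect?**

Make one line with cassette plus fragment and another with the cassette alone, both at the same castaneus site, leaving the 129 allele untouched. Profile them alongside the parent in biological replicates.

Split reads by allele and calculate log2(early/late) in 50-kb bins. Let D be the castaneus value minus the 129 value. The advance is D in the edited line minus D in the parent. Using D alone would confuse natural strain differences with your edit. Test the bins separately, and also average across the domain.

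**3. What must hold before you call the fragment active?**

Its line must advance reproducibly, and the cassette-only line must show nothing beyond replicate variation. Support that null with multi-fraction Repli-seq, since an early/late sort can overlook slight movement in very late DNA. No universally safe expression level or transcript length is known, and the promoter ranking rests on one locus in one cell type.

Sequence nascent RNA with allelic resolution in both lines, looking beyond the polyA signal. Should the control shift, excise or redesign its cassette. Should the fragment raise transcription, repeat the measurement without the cassette before concluding that it acts independently.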